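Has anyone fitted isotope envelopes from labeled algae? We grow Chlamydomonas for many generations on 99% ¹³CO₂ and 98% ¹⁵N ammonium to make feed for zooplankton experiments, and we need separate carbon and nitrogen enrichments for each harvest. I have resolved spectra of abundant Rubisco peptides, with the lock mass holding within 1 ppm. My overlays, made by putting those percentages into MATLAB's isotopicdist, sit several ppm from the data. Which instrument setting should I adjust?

A steady lock mass alongside a natural-abundance simulator pushed to 99% points toward the calculation. With nothing but its abundances altered, isotopicdist can miss peptide masses by 5 ppm or more. Little evidence exists on the exact size or cause, so don't assume that an offset or a wider Fourier window will repair it.

Test it on one peptide. Take the unlabeled monoisotopic mass, add 1.0033548 Da for every carbon and 0.9970349 Da for every nitrogen, and compare with a run at 100%. Then switch to emass or js-emass, which compute centroids directly, and confirm agreement comfortably inside 1 ppm.

Next, search both enrichments on a grid, finishing at 0.1 percentage point spacing. Normalize each pattern's tallest peak to 100, pair peaks within 1 ppm, and give unpaired simulated peaks an observed intensity of zero. Minimize RMSE = √mean[(simulated − observed)²], looking for a compact well below about 10, away from the edges. Even a 2–5 ppm tolerance lets wrong combinations fit.

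Use large, strong peptides, and report a range if an excess low-mass tail suggests mixed labeling.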